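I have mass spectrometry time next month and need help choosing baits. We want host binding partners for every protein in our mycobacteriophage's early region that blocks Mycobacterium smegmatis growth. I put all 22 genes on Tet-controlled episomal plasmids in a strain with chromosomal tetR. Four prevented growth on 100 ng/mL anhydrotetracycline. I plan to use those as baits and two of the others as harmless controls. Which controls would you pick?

Hold off choosing, since your harmless group may contain baits. Anhydrotetracycline does not always release TetR fully, and raising the dose may still leave too little protein to inhibit growth. Electroporate all 22 plasmids and empty vector, at equal amounts, into both a TetR-free strain and your current strain without inducer. Repeat independently. Add as baits any that transform your strain normally but yield below roughly 1% of vector colonies per microgram without TetR, adjusting that tentative boundary to your scatter. Pick controls that transform and grow normally in both assays.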